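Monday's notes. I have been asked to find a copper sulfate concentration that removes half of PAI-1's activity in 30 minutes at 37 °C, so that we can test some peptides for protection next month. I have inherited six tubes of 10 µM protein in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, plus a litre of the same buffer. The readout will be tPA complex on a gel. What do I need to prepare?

I need a second buffer. The ammonium sulfate that keeps PAI-1 active also suppresses its inactivation by copper, so using that litre would push my midpoint above 1000 µM. At 100 mM salt, I can expect roughly 150 µM. I will leave the stock cold in high salt until the last moment, then mix 20 µL with 30 µL of pH-corrected 17 mM MOPS containing copper, giving 100 mM salt. I will titrate around that starting estimate against an identically incubated copper-free tube, and run both buffers once to confirm that dilution restores sensitivity.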